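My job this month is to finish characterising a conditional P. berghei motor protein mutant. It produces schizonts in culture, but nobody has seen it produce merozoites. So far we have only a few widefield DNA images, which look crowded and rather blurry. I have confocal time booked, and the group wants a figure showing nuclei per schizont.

The natural first move is to take sharper stacks and count the spots. But even perfect DNA images would not tell me which spots share an envelope. These parasites separate chromosomes inside intact nuclei and leave the final nuclear division until segmentation. I could draw a normal-looking graph for a mutant that never completes that division.

My figure therefore needs two panels, labelled "Giemsa nuclei" and "Hoechst foci". I will smear every two hours until after the controls mature, to catch a simple delay. Alongside the last smear, I will stain an aliquot with Hoechst 33342 for ten minutes at 37°C, and check DNA content by flow cytometry.

Both panels get bins of 2–5, 6–10 and over 10, each with its own control. If the stains disagree in segmented controls, I must fix my scoring.

Assuming DNA content is normal, two low counts would point to poor segregation. Plenty of foci with few Giemsa nuclei would instead fit failure of the last division. That reading is not well established, and Giemsa might lump close nuclei together, so my confocal time is better spent on an envelope marker.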